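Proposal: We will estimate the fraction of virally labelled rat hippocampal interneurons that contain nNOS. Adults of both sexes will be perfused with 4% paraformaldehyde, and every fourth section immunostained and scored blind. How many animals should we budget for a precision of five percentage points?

Review: Every animal's value rests on antibody access after one chemical treatment. Anything that obscures a binding site lowers all the readings, and replication cannot remove that bias. On blots, one antibody underreports the protein ApoE when it carries certain sugars, possibly because they cover its site.

In mice, 4% paraformaldehyde hides nNOS, probably by masking. I suspect that rats will also give a precise underestimate, making the virus look unselective.

Settle fixation before numbers, reducing strength as well as duration. Pilot blocks immersed in 1% for one, two or four hours at 4°C, with no preceding 4% perfusion, and stain them alongside routine tissue. Higher overlap would favour 1%. Expect possible pyramidal staining, and treat somatic counts as minima, since some cells may stain only in processes. Then budget from the between-animal variation under the chosen fixation.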